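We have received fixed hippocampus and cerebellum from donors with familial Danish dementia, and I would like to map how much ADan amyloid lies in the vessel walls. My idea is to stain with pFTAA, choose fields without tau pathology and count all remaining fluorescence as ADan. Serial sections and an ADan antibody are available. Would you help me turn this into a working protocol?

Begin by establishing which deposit pFTAA shows. Avoiding tau does not make the signal specific, because amyloid-β (Aβ) can accompany ADan.

Prion plaques illustrate the danger. Both pFTAA and HS-84 label A117V neocortical plaques, whereas in F198S cerebellum they can skip thioflavin-positive cores and label a surrounding layer, probably Aβ. That evidence is narrow, so only a pilot will tell you about ADan.

1. In both regions, follow the same vessels through sections stained with thioflavin S, pFTAA, ADan antibody and Aβ antibody. Check Aβ in all donors.
2. Add a known pFTAA-positive slide, and give the dye sections no formic acid.
3. Mark thioflavin-positive, ADan-positive deposits before viewing pFTAA. Use pFTAA only if it fills those deposits, and otherwise measure with thioflavin S.
4. Remove areas containing only Aβ, and report inseparable overlap as mixed, since thioflavin S cannot distinguish the proteins.
5. Express burden as 100 × confirmed ADan amyloid area / sampled tissue area. Give total ADan immunostaining separately, as it includes nonamyloid material.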